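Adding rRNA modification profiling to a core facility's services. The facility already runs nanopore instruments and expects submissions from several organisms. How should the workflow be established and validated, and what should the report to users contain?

I'd build the service around direct RNA sequencing with RNA004, and launch it as a comparison between conditions at known sites. Start with one or two well-mapped organisms, such as budding yeast and human, and label new sites and other species as exploratory until validated.

Ask for about 1 µg of intact, DNA-free total RNA and three biological replicates per condition. Judge integrity from the trace, since the hidden break in many insect 28S rRNAs makes RIN misleading. In vitro polyadenylation is the simplest preparation across species, while adapters matching the rRNA 3' ends are better for frequently submitted organisms. Aim for at least 1,000 reads per rRNA, and barcode samples to cut costs, balancing conditions across flow cells. Basecall with Dorado's modification models, align to curated mature rRNA references and summarise with modkit. Add a signal comparison for modifications the models don't cover. Fix the software versions and keep the POD5 files.

For validation, use unmodified in vitro transcripts to measure false positives at each position, wild-type RNA to measure recovery of known sites, and snoRNA or enzyme knockouts to confirm specific losses. Record detectability site by site, because the same modification can be called at one position and missed at another. Blind spots may not carry over between labs or pipelines, so check them on your own wild-type runs for each organism. Mix wild-type and knockout RNA at 0, 25, 50, 75 and 100% to establish the smallest detectable change, then repeat across three runs and two operators. Check a subset independently, using RiboMethSeq for 2'-O-methylation and HydraPsiSeq or BID-seq for pseudouridine. Set acceptance limits from these results, include a reference RNA in every batch, and revalidate after any chemistry or model change.

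The report should open with a short summary of findings and a pass or fail for each sample. Follow with coverage plots, control results, methods and a site table giving position, conventional numbering, modification, depth, estimated fraction per replicate, effect size and adjusted p-value. Report a missing call as a candidate loss or reduction only if the site is well covered and detectable in wild type, and otherwise as undetermined. Explain that fractions are estimates and clustered modifications may be unresolved. Make an unmodified transcript set and a wild-type run part of the setup fee for each new organism.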